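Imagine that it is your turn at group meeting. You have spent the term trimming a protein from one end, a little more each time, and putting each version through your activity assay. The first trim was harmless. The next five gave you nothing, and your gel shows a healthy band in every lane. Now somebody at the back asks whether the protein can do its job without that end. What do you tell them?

Think about how you got those five blanks. Whenever you cut into a fold, you take something away, and you also leave something unfinished behind. That leftover can jam the protein or strand it in the wrong compartment, and the band on your gel will look fine. You may have made the same artifact five times. So tell them that you don't know yet.

Then go and cut more, because clearing away the leftover can bring a dead protein back. Find where the region ends in a structure or an alignment, and remove all of it, at a few neighboring positions. Measure those proteins against wild type and a null, even if they localize badly. Look hard for weak activity, and repeat it with fresh isolates.

Will it come back? We have no good figure for the odds, which is why you do the experiment. If it does, the region is dispensable in your assay, and you say how much activity remains. If it doesn't, and the remainder is abundant and folded, you now have a reasonable case that the region is needed.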